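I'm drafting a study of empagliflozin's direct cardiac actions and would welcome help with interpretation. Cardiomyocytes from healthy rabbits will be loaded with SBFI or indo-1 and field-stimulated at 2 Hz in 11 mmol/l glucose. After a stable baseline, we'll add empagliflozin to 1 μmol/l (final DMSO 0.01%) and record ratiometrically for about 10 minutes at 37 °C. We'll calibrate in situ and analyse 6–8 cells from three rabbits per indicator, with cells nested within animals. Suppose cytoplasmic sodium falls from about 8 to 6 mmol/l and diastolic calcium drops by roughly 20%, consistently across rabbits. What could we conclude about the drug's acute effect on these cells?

Each cell serves as its own control, so the treated recording differs from baseline in solvent and elapsed time as well as drug. DMSO at 0.01% is roughly 1.4 mmol/l, adding about 0.5% to osmolarity. That is far too little to dilute sodium by 25%, and well below concentrations expected to disturb myocyte ion handling appreciably.

Time-dependent drift need not cancel completely, since ratios correct for dye loss but not for a growing share of background fluorescence or cellular rundown. However, drift would have to emerge after a stable baseline and lower two different indicators substantially within ten minutes. Deteriorating myocytes usually gain sodium and diastolic calcium. A time-matched vehicle recording would document this and should be nearly flat. Calibration error would mainly affect the absolute values, leaving the direction of change intact.

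The reasonable conclusion is that 1 μmol/l empagliflozin acts directly on healthy, paced rabbit cardiomyocytes to lower cytoplasmic sodium by about 2 mmol/l and diastolic calcium by about 20% under these conditions, independently of renal or systemic effects. The calcium fall fits greater extrusion through sodium–calcium exchange, but these measurements do not identify the molecular target or establish benefit in failing hearts.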